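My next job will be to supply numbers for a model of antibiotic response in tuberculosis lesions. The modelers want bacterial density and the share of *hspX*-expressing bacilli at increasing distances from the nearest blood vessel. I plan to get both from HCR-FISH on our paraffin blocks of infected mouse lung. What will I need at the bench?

Any bacillus I fail to label becomes empty tissue in their model. Heat retrieval alone loses some, even when 16S looks convincing. Envelope pretreatment brings more into view and lets me read *hspX* cell by cell.

I'd need RNase inhibitor throughout, then amylase/pullulanase, SDS, proteinase K, achromopeptidase, acid, trehalose dimycolate hydrolase with lysin B, and lysozyme, all ahead of retrieval.

Labs don't all see the same gain, so I'll check our ordinary enzymes against a transcript known to be expressed. If rRNA shows and that message barely does, I'm switching before exporting any numbers.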